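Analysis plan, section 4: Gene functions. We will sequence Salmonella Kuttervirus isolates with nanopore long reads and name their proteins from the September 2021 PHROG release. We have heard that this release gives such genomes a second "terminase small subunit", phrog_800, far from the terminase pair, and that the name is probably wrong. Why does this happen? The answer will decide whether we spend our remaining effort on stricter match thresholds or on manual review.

How the family first acquired that name is unclear, but its spread is understood. Every match inherits the family's label, and scores measure only similarity, so stricter thresholds cannot validate the name. The evidence against it is that phrog_800 matches deoxynucleoside kinases of known structure and adjoins predicted nucleotide metabolism genes.

We will therefore choose manual review. Wherever a normally single role appears twice, we will read the suspect's structural hits and neighbors. If a broad match and the neighbors agree on another function, and another gene fills the original role, we will assign the new function as putative and record the original label.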